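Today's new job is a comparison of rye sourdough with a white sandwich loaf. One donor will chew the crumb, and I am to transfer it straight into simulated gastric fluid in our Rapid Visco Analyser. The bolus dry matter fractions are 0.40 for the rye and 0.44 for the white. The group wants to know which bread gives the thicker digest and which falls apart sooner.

What goes into the cup is a doughy wad in watery liquid. Against a smooth wall, the paddle could simply push it around, delaying the very breakdown I want to follow.

I need something stationary in its path. I will keep the standard paddle and attach three upright plastic baffles, 1 × 1 × 50 mm each, at 120° intervals, leaving about 1 mm of clearance. A practice run must show free rotation, secure attachment in warm acid and no wad on the paddle.

After discarding three initial boluses, I need 3.1/0.40, or about 7.8 g, of rye bolus and about 7.0 g of white. I will make each up to 12.4 g with water, then dilute 1:1 with gastric fluid containing pepsin, reaching pH 3. Randomised triplicates get 120 minutes at 120 rpm and 37 °C, logged every second.

The final baseline answers the thickness question, though only comparatively in this altered cup. I must leave the spikes unsmoothed, because they probably mark fragments catching. Whichever bread stops spiking first probably disintegrates sooner, and same-day wet sieving of the neutralised digests will show what remains.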